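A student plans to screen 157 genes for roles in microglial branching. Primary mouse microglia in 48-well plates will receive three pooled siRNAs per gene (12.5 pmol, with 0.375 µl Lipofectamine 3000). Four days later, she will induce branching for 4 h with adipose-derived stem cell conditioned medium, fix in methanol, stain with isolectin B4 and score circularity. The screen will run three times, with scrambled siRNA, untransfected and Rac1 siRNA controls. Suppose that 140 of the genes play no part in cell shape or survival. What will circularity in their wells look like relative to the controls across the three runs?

If each siRNA silenced only its target, all 140 pools would resemble the scrambled control. However, a guide strand also represses transcripts matching its short seed sequence, often dozens to hundreds of them. Is that enough to matter here? Assuming roughly 250 µl per well, the dose is about 50 nM, or 17 nM per siRNA, which is ample for such repression. Three siRNAs dilute one another very little, and shape depends on many cytoskeletal, adhesion and survival genes.

The scrambled control shares the transfection stress but has a different seed. Repeating the screen averages out random noise, but the same sequences hit the same unintended transcripts every time.

Most of the 140 should therefore cluster near scrambled, which may itself differ from untransfected cells, but a minority will probably shift reproducibly in all three runs. Some will be rounder, toward the Rac1 control, and a few may be more branched. These false hits could rival the true ones in number, so each hit needs confirmation with independent siRNAs or rescue.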